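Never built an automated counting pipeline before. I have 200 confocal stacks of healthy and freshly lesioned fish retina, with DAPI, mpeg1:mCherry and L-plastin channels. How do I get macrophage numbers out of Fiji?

I'd segment L-plastin in 3D and count the cell bodies that contain a nucleus, whether or not they have mCherry. The reporter labels essentially all leukocytes in healthy adult retina but can miss many apparent macrophages in the first days after a destructive lesion, so requiring it risks undercounting just your lesioned group.

Retinal nuclei are too tightly packed for DAPI to be an easy starting point. First, hand-count L-plastin cells in about ten stacks with Cell Counter, blinded and covering both conditions, and keep half aside for validation.

Enable the 3D ImageJ Suite and IJPB-plugins (MorphoLibJ) update sites, then open Plugins > Macros > Record and work through one stack. Import with Bio-Formats, check the voxel size, split the channels and save an outline of the retina that excludes the autofluorescent outer segments and pigment epithelium. On L-plastin, try Subtract Background with a radius of about 20 µm (converted to pixels), a 3D Gaussian blur of about one pixel, and an Otsu or Triangle threshold using the stack histogram. Choose one method for both conditions, checking that it doesn't pick up noise in healthy retina.

Apply a 3D opening of roughly 1 to 2 µm to remove thin processes, fill holes, and separate touching bodies with Distance Transform Watershed 3D. Discard small fragments, starting at about 50 µm³. Measure DAPI and mCherry within each object, keep those with an intact nucleus rather than just engulfed fragments, and report the mCherry-negative fraction separately.

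L-plastin also labels neutrophils, so check spare sections at each time point with Mpx and H&E. If neutrophils are rare and macrophage morphology dominates, your count approximates microglia plus macrophages. Otherwise, subtract them or report total leukocytes.

Paste the recorded commands into Process > Batch > Macro, adding lines to save a results file and an outline overlay for every stack. Before running all 200, test on your reserved stacks. Agreement within about 10 to 15% is reasonable, provided the error is similar in both conditions. Branched resting cells tend to be split and clustered activated cells merged, which can hide a real increase.

If thresholding fails, train a Labkit pixel classifier on both conditions. Where clumps are inseparable even by eye, report L-plastin-positive volume fraction instead. Finally, divide counts by retinal length along the base of the outer nuclear layer and by stack depth, because swelling distorts tissue volume. Average per fish, since the fish is your replicate.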